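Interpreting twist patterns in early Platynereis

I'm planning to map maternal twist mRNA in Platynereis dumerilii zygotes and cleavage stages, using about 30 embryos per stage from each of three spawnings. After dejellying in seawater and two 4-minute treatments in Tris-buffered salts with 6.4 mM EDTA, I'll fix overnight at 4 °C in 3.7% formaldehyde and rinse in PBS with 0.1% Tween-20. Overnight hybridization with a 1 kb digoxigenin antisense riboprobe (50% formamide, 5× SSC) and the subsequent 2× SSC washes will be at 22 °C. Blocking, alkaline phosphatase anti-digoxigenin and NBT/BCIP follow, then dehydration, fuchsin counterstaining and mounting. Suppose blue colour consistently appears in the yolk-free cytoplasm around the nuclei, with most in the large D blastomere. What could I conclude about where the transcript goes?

Let's draw two maps, one of where twist RNA might be and one of where a probe would land if it bound indiscriminately. Yolk-free cytoplasm around the nuclei holds most of the ribosomes and other RNA, and unequal cleavage gives D the largest share of it. Our background map therefore already predicts perinuclear blue that is strongest in D. To distinguish the two maps, we need good sequence specificity.

Now we look at the temperatures. A 1 kb RNA duplex in 50% formamide and 5× SSC melts at roughly 85–95 °C. We normally hybridize at around 55–65 °C and wash hot in low salt, so that short or mismatched pairings come apart. At 22 °C we are some 60–70 degrees below melting, and 2× SSC washes at the same temperature will remove little of that mispaired probe. There is no RNase step to trim it away either. Because ribosomal RNA outnumbers a transcription factor's message by many orders of magnitude, even slight cross-binding could overwhelm the true signal. Blocking reduces antibody sticking but cannot fix this, and the background would repeat faithfully in all three spawnings.

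We could also get colour from endogenous phosphatase or retained antibody. That is probably the smaller problem, and a no-probe sample would reveal it, although a clean result would say nothing about probe specificity.

So we could not conclude that twist RNA is localized around nuclei or preferentially inherited by D. The likeliest reading is that the stain largely maps RNA-rich cytoplasm, whether or not twist is also there. We should repeat with hybridization at about 60–65 °C and hot washes down to 0.2× SSC, developing sense and no-probe controls for the same time. If two non-overlapping antisense probes then agree, we can compare them with a ubiquitous transcript to ask whether D receives more twist than its share of cytoplasm predicts.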